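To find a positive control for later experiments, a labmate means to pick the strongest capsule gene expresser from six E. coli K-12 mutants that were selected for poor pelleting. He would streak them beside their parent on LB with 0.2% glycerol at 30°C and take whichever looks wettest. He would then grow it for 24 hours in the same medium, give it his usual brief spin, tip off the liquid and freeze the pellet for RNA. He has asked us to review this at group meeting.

A wet colony results from polymer on agar, probably mostly the shed portion, and does not count transcripts. Among these mutants under his conditions, the slimiest has the lowest capsule gene expression in broth, so he would pick the weakest candidate.

He should compare all six by quantitative reverse-transcription PCR of the capsule gene wza, normalized to 16S rRNA and then to the parent. He should keep his medium and temperature and sample both exponential and 24-hour cultures, since ranks can switch.

Attached polymer also keeps these cells suspended. Before harvesting, he should spin 1 ml at 3,300 × g for 10 minutes and compare mid-depth with starting turbidity. If it clears like the parent, that spin suffices. Otherwise, he should keep the liquid and try a harder, longer spin.

"Will that definitely bring them down?" he might ask.

No. Even 15,000 × g for 30 minutes can leave cells suspended. Hold the liquid until you have verified recovery, then choose the strain with the highest wza level at the growth stage you will use.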